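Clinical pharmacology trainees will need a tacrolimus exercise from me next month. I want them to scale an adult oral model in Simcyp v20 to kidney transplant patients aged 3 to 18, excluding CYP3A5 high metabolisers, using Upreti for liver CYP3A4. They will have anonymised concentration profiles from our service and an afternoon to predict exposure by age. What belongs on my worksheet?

If I only say "select Upreti", they'll inherit an adult-level gut at every age and overpredict AUC roughly twofold. My worksheet must make intestinal ontogeny a separate choice, starting with the liver's Upreti parameters copied across. I'll explain that this clears most AUC bias, while peaks stay high and troughs fall somewhat short.

I'll also mention that labs get differing results, so they must check. Each trainee will run flat and Upreti guts under one unchanged liver curve, then justify a choice from our patients' AUCs, peaks and troughs by age.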